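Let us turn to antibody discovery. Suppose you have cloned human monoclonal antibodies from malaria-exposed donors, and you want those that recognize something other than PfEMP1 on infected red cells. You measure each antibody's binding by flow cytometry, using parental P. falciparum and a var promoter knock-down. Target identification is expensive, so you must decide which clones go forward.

Cells with their var genes turned down can apparently still display some PfEMP1. An antibody that stains them may therefore recognize exactly the protein you hoped to exclude. With serum, roughly half the knock-down signal may arise this way. With a single clone, all of it could.

So screen against a cleaner surface. A matched SBP1 knockout provides one by blocking PfEMP1 delivery. Failing that, give intact knock-down cells 10 µg/mL trypsin for 15 minutes at 37 °C, stop with inhibitor, wash and stain. Remember that concentration, because it generally removes PfEMP1 while reportedly leaving RIFINs. At 1 mg/mL, you would destroy targets you are hunting for.

Now subtract background and divide the treated signal by the mock parental signal. Prioritize clones that keep their binding. Those falling near zero probably recognize PfEMP1.

Treat these calls as provisional, since the approach rests on limited serum evidence. Some PfEMP1 variants resist trypsin, and other antigens may be sensitive. Compare 0, 5 and 10 µg/mL for a plateau, and blot for surviving RIFIN and STEVOR.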